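Dear student,

A blank blot from primary T cells might persuade you that your UltraID, an enzyme that marks nearby proteins with biotin, was broken. Yet it can work there given much more biotin and time than cell lines require. Competition from the cells' own enzymes is one possible reason.

Likewise, long segments of rat lymph vessel mostly ignore pressure gradients that slow the contractions of short ones, probably because their resistance weakens the flow. Supply extra arginine, from which they make the relaxing signal, and most respond. Each system has an ability that the customary conditions are too mild to bring out. Now to your proposal.

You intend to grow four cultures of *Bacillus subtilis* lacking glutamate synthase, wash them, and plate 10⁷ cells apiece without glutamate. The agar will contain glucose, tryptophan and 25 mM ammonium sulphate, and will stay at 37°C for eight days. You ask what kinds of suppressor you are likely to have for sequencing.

You too have inherited conditions from an efficient system, and a less efficient one may fall short under them. Read ammonium for biotin or arginine, and colonies for labelling or slowed contractions. The route available to your mutants, aspartase acting in reverse, probably needs more ammonium than you offer. I expect you to have nothing to sequence, and to be tempted to think the enzyme irreplaceable.

Give the bypass several times the normal substrate before drawing conclusions about mutation rates. Alongside your plates, pour some with 134 mM ammonium sulphate, with and without 74 mM urea. Those with both should be the most productive. Look for mutants lacking the aspartase repressor AnsR around day three, and keep picking through day eight, since later colonies can carry gene amplifications.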